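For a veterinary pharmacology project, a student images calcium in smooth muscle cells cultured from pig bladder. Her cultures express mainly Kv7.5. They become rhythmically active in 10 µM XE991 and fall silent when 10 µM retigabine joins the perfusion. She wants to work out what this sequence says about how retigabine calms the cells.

Calcium activity starts when outward current drops enough to permit depolarization. Call the original Kv7 current I. Blockade leaves uI, and an opener giving F-fold enhancement makes this approximately FuI. Quiet should therefore return as F approaches 1/u.

At this XE991 dose, Kv7.5-containing channels have u around one half, so doubling restores baseline and more exceeds it. Kv7.4 retains too little for much rescue. Before invoking another target, she should measure u and F by voltage clamp in her bladder cells, particularly because published findings disagree.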